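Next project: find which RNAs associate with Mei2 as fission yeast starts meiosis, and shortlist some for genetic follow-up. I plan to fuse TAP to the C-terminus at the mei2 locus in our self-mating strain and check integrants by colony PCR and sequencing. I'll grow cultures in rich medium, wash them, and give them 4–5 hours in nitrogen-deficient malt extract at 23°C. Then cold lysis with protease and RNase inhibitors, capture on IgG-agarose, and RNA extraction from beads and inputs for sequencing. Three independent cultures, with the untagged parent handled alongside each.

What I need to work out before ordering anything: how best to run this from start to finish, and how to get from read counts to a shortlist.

I start with the protein. Could TAP impair Mei2? Its essential RNA-binding domain lies toward the C-terminus, but the fusion removes none of it, and Mei2 generally tolerates tagging. Since meiosis requires Mei2 and this is the only copy, serious damage would show as poor sporulation. I expect it to work, and comparing asci with the parent will confirm that cheaply.

Next come the cells. Nitrogen shortage induces Mei2, and my self-mating strain supplies the mating that leads to its full activation. At 4–5 hours I'll have a mixture of stages, with uninduced cells contributing mostly to input. That blurs timing and enrichment but shouldn't erase strong partners. I'll check zygotes, nuclei and Mei2-TAP levels at harvest.

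At lysis, complexes could degrade, stay with the nuclear debris or exchange RNAs. On the beads, weak partners wash away while abundant RNAs stick. Quick, cold handling, gentle clarification and blots of pellet, input, unbound and bead fractions will track the losses, and the untagged parent measures stickiness. Recovery of meiRNA, the known partner encoded by sme2, will show whether native complexes survive. Indirect partners will come along too, which suits a search for association.

I'd go ahead as planned, first confirming sporulation and meiRNA enrichment by RT-qPCR in a pilot. I'll extract directly from washed beads, treat with DNase, and make stranded, random-primed libraries, using rRNA depletion so that RNAs without poly(A) tails aren't lost. After counting coding and noncoding transcripts and filtering low counts, I'll use DESeq2 to test whether bead-to-input enrichment is greater in tagged than untagged cells, accounting for culture pairing. As starting cutoffs, I'll require a false discovery rate below 5%, roughly fourfold enrichment and agreement across all three cultures. I'll rank by enrichment, expecting meiRNA near the top, and confirm the best ten to twenty in fresh pull-downs before starting genetics.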